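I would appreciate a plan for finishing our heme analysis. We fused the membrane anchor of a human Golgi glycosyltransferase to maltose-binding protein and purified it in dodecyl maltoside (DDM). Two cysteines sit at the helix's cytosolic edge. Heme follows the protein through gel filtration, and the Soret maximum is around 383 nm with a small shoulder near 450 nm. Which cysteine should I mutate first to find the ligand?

A peak with that shoulder can arise when detergent partly breaks a two-thiolate site while heme stays bound. Both cysteines could be ligands, and DDM could conceal either mutation's effect.

First, divide your wild-type membranes between DDM and fresh Triton X-100, using 1% Triton for solubilization and 0.1% in later buffers. If the shoulder becomes a distinct band in Triton, purify both mutants beside the wild type there and look for its loss. This behavior rests on little evidence and varies between proteins, so report the spectra from both detergents.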